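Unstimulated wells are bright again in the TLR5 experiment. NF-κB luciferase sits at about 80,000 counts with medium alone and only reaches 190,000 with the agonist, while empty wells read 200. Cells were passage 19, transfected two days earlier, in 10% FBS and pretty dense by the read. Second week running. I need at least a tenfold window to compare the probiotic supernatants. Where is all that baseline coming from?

My best bet is that the cells are already signalling, from too much TLR5 plasmid plus overgrowth. Overexpressed TLRs can activate NF-κB without ligand, and excess reporter adds its own leak. Your empty wells clear the reader. The other candidates are mycoplasma or a stimulant in the serum or medium.

One plate should separate these. Compare reporter alone with reporter plus 0.5, 2 and 10 ng TLR5 plasmid per 96-well, at both 10 and 40 ng reporter, topping up with empty vector. Run each with and without flagellin, in current medium and fresh medium containing 1% FBS from another lot. Baseline that climbs with receptor means overexpression, while a drop in fresh medium implicates medium or serum. If reporter alone stays bright, suspect the cells or a leaky construct. HEK293 cells have some endogenous TLR5, so you may need no receptor plasmid.

Meanwhile, test for mycoplasma and thaw an early vial. Seed for 70 to 80% confluence at reading, and stimulate for five to six hours, with 100 ng/mL flagellin as your maximum. If the window stays under tenfold, move to a stable TLR5 reporter line.

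For the supernatants, include uninoculated broth at matching dilution and pH, plus a Renilla control, since broth and acid can both distort the signal.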